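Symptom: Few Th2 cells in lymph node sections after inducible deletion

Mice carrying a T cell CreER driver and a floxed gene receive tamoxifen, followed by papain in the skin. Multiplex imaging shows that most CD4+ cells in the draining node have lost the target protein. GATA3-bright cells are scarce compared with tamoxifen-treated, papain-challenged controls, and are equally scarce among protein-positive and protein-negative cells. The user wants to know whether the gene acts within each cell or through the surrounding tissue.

Possible cause: Unrecombined cells share a node with a majority that may supply too little IL-4 to sustain Th2 differentiation. They can therefore stall despite having the gene. Matching GATA3 signals, even in adjacent cells, cannot exclude an intrinsic requirement.

Remedy: Test the mutant cells among enough competent neighbors.

1. Reconstitute irradiated hosts with equal parts inducible-mutant and control marrow, using congenic markers that separate all three origins.
2. Allow at least eight weeks, then give tamoxifen and papain as before. Treat control-only chimeras identically.
3. Score GATA3 and IL-4 by donor, omitting host cells and separating out mutant cells that retain protein. Use flow cytometry if the markers are hard to resolve in sections.
4. Verify that the control donor responds robustly. If it does not, rebuild with less mutant marrow.
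5. Pair the donor values by mouse. A remaining mutant deficit is intrinsic, whereas full rescue favors a tissue effect.

Caution: IL-4 shortage is an inference from sparse evidence. Protein can also linger after recombination, so genotype sorted protein-positive cells to confirm that they are intact.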